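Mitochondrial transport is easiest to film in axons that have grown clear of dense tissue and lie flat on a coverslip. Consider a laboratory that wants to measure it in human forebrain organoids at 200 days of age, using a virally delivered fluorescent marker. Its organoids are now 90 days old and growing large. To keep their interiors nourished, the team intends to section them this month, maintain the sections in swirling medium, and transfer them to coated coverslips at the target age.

The telling feature of this schedule is the gap of more than three months between blade and coverslip. Even a few days in suspension can leave a slice unable to adhere, and without adhesion there will be no flat axons to film. Age is a lesser obstacle, since newly cut tissue can attach and sprout at around 240 days.

The team should therefore tolerate some central death and leave the organoids whole. A necrotic core usually separates during sectioning or soon afterwards, and the surviving ring supplies the outgrowth. Choosing small organoids helps, and guided cortical types generally have less necrosis than large unguided ones.

The work is arranged around one cutting and plating session, about five days before filming. Two days before that session, add the viral marker to the intact organoids, where it will label cells near the rim. One day before, start an overnight treatment of the glass with 0.1 mg/mL poly-D-lysine.

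On the day itself, rinse and dry the glass. Coat it for an hour at 37°C with Matrigel or a one-to-one mixture of 50 µg/mL laminin and 100 µg/mL collagen IV, then wash with saline. Laminin alone needs a pilot. Set the organoids in 3% low-melt agarose and cut 200–250 µm slices in ice-cold buffered saline. After only 1–3 hours in the incubator, use a wide-bore tip to plate those with sound rims, rings included, and add medium gently.

Feed two days later, confirming that the slices stay put. Expect processes by about the fourth day, and verify their identity by staining, because astrocytic extensions can pass for axons. If slices lift, review the time since cutting before the coating.

The longest safe delay is unknown, as the evidence is only qualitative. A laboratory that needs one should first plate delayed and same-day slices from a single batch. Recutting older slices to expose a new face is untested, so anyone trying it should keep whole organoids in reserve.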